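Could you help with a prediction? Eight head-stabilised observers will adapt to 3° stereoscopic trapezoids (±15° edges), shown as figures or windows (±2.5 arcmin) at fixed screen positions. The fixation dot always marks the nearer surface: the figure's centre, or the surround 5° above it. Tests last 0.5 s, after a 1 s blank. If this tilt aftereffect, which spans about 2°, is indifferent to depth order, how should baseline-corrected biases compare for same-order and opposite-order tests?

If depth order is irrelevant, I would initially expect equal biases, but that requires adaptor and test to fall on the same patch of retina. Here the trapezoid stays put while the dot moves: observers look at its centre for a figure and 5° above it for a window. Stabilising the head does not stop the eyes, and one second is ample for that saccade.

Same-order tests therefore land on the adapted region, while opposite-order tests land 5° away. Is that far enough to matter? An edge about 3° long, shifted by 5°, has no overlap with its former position, and even the nearest ends are roughly 2° apart. That is at the limit of an aftereffect spanning about 2°, with most of the edge well beyond it. Ordinary fixation jitter of a fraction of a degree cannot bridge the gap. Baseline correction removes fixed biases at each location, but cannot restore missing adaptation.

I predict a clear repulsive bias for same-order tests and a much smaller one, probably near zero, for opposite-order tests, falsely suggesting selectivity for depth order. I would keep the dot in one position relative to the edges, at a fixed disparity, and verify gaze. Only then should the biases match.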